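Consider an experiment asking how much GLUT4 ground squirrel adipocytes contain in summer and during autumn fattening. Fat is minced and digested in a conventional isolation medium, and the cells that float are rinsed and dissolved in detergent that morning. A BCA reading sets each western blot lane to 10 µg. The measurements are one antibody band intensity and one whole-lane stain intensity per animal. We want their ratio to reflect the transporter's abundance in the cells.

Exclude bovine serum albumin (BSA), a usual ingredient of isolation media, from the digestion onward. The reason follows from what enters the lysate.

Floating cells bring their own protein, C, and trapped medium containing albumin, A. BCA and the stain both report C + A. For a target amount T and f = A/(C + A), the measured ratio is:

T/(C + A) = (T/C) × (1 − f).

Because adipocytes are mostly lipid, C is small, while a mere 5 µL of 2% BSA contributes 100 µg. Thus f can be large and need not match between seasons. Antibody bound to albumin at 60–65 kDa may also be scored as GLUT4, near 54 kDa, corrupting the numerator. Several added rinses shrink A without eliminating it, and a different reference cannot repair the numerator. Never adding BSA removes its contribution to both.

Accordingly, dissolve collagenase I to 0.05% in a pH 7.4 solution of 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin. Agitate the mince for 45–60 minutes at 37°C, then pass it through 250 µm nylon. Rinse the cells three times with DPBS carrying the same glucose and gentamicin concentrations. Add half their volume of 1% SDS with protease inhibitors, centrifuge for 10 minutes at 14,000 × g, and recover the lipid-free aqueous phase. Run about 10 µg and image total protein directly after transfer.

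The derivation assumes proportional signals. Across lanes spanning 2.5–20 µg, confirm that (signal/summed signal)/(load/summed load) stays near 1.

Whether yield holds up is only lightly tested, so process one squirrel's fat with and without BSA, count the cells and blot for BSA. Validate separately before using such cells in culture or functional assays.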